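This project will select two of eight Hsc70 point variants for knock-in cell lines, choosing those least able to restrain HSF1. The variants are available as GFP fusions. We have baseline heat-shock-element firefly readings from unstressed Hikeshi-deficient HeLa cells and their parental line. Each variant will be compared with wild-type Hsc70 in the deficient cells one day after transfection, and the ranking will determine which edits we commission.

Ranking will use only constructs recloned with a classical nuclear localization signal. Without Hikeshi, the existing fusions will be mostly cytoplasmic even at high expression, and wild-type Hsc70 is expected to increase luminescence. Ranking them could therefore select for effects on luciferase, itself a chaperone client, and waste the knock-ins.

Before scoring, we will require comparable nuclear GFP across variants, dose-dependent suppression by nuclear wild-type Hsc70, and rescue by Hikeshi. Untargeted and export-tagged wild-type proteins will serve as location controls.

For each construct and dose, activity will equal reporter light divided by light from parallel wells constitutively expressing the identical luciferase. Repression will equal 1 − (activity with the construct / activity with GFP alone). The two weakest repressors will advance if HSPA1A and HSPH1 qPCR agrees, with HSF1 knockdown confirming that these transcripts depend on it.

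Because cytoplasmic enzyme stabilization is still a hypothesis, we will also measure constitutive signal after two hours in 25 μg/ml cycloheximide, relative to untreated wells. Brighter wells with better retention and unchanged transcripts will be attributed to stabilization.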